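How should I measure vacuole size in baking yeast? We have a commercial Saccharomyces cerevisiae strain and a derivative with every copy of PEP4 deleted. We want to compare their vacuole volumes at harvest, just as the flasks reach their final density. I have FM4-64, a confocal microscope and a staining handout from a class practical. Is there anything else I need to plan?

A quick stain could have you measuring endosomes as tiny vacuoles. FM4-64 arrives slowly in early stationary phase, so budget a chase of about 3 hours instead of the log-phase 30 minutes. Cells without PEP4 are slower still and often remain partly labelled then. Evidence is limited and your background may differ, so time each strain separately. Try 3, 4 and 5 hours in spent medium, and take the earliest that reliably gives rims matching transmitted light. Image at equal culture ages. If no time works, outline the vacuoles another way.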